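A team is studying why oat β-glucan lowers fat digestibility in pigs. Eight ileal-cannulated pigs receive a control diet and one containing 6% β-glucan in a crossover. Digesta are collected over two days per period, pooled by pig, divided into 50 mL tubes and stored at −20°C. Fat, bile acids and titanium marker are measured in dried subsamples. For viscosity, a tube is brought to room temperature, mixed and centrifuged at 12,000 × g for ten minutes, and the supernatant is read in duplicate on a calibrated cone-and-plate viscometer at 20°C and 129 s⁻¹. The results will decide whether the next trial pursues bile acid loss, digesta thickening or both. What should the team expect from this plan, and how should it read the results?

The fat and bile acid measurements should hold up well, since freezing changes their totals little and the marker corrects for dilution. Viscosity is more vulnerable, because it depends on how much β-glucan is still dissolved, and how long its chains are, at the moment of reading.

A kilogram of feed supplies 60 g of β-glucan and might yield three liters of ileal digesta. Even if only a quarter to a half is present in solution, that gives roughly 0.5 to 1%, around or above the level where chains entangle. In that range, halving the dissolved concentration can cut viscosity severalfold. A 50 mL tube freezes over hours at −20°C, concentrating the polymer in the remaining liquid, where β-glucan, especially when partly degraded, can form aggregates that do not redissolve at room temperature. Centrifugation would then discard them with the pellet. Microbial enzymes may shorten the chains further during thawing. Control digesta have little viscosity to lose, so the risk is a falsely small diet effect with excellent agreement between duplicates. Its size is hard to predict.

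The instrument settings matter less. Water is about one and a half times as viscous at 20°C as at body temperature, but that affects both diets. A shear rate of 129 s⁻¹ may understate thickening under gentle gut mixing, though it is unlikely to erase a severalfold difference. Eight pigs serving as their own controls should readily reveal an effect that large.

The team should therefore centrifuge and read an aliquot of fresh digesta promptly at each collection, average the readings by pig and period, and freeze the rest for chemistry as planned. Greater marker-corrected bile acid flow would justify pursuing bile acid loss, higher fresh viscosity would justify pursuing thickening, and both may appear. If only frozen material remains, a clear increase in viscosity still counts, but a small or absent one cannot rule thickening out.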